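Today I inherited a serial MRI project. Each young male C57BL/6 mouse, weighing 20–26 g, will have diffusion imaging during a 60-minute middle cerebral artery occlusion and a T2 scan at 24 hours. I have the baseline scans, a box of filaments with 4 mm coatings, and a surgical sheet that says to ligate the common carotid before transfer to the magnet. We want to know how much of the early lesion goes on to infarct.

Scanning each mouse twice will not help if I am following two different strokes. About half of this strain lacks a basilar supply to the posterior cerebral artery. In those animals, the carotid ligature can add hippocampal and thalamic injury, making the lesion about twice as large. Even a temporary clip carries that risk.

So the common carotid stays open, including inside the magnet. I will enter through the external carotid stump and secure the filament there, with nothing constricting the internal carotid.

Those filaments must go too, since a long coating can cover the posterior artery's origin even with the carotid flowing. I will order 1.5 mm coatings, 0.23 mm in diameter.

An open carotid allows collateral flow through the pterygopalatine artery, which would make ischemia shallow and inconsistent. I will tie that branch until withdrawal and confirm a Doppler drop of over 80% before transfer.

This has not worked equally well in every laboratory. My first scans will be a pilot, and any posterior lesions will send me back to check coating length and carotid patency.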